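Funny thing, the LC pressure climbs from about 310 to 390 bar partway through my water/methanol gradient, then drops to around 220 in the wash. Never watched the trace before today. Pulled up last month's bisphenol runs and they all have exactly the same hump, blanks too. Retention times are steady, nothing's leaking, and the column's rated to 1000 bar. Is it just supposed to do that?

Yes, that's normal. Water and methanol mixtures are more viscous than either solvent alone, peaking at around 40 to 50% methanol. Pressure rises as the gradient passes through that range, then falls in the wash because nearly pure methanol is much thinner.

With an identical hump in every run, steady retention and plenty of room below the column's limit, there's nothing to fix. Save today's trace as a reference, since a change from that pattern is a handy early warning of a blockage or pump trouble.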